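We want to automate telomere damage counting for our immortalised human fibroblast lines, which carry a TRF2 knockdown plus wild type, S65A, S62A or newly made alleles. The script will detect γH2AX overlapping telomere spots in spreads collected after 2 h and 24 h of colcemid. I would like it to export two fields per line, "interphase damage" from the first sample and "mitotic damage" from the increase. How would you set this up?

Give the script a third input, images of untreated interphase nuclei, before tuning anything else. Your proposed fields would mislabel S62A. In TRF2-depleted fibroblasts it keeps interphase telomeres protected but allows metaphase foci within 2 h, probably because protection is lost sooner during arrest. The early count agrees qualitatively with nuclei for knockdown alone, wild-type rescue and S65A, so validating on those would miss the problem.

Export telomeric foci per interphase nucleus, per 2 h spread and per 24 h spread, using 100 ng/mL colcemid for both arrests. A difference alone drops whatever mitotic damage the early sample contains.

Run unrescued knockdown cells to verify that the software finds damage in nuclei. Run undepleted cells to verify the late rise, which overexpressed wild type suppresses.

Compare each allele with wild-type rescue within one image type, because spots resolve differently in nuclei and spreads. Flag any allele whose excess appears only in spreads, and allow only nuclear images to populate the "interphase damage" field.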